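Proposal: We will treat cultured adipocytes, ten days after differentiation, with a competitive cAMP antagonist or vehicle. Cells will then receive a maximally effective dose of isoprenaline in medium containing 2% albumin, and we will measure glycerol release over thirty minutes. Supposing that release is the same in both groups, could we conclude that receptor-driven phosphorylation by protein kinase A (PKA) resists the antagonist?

Review: This inference uses an end product, measured under the most favourable conditions, to vouch for the process behind it. When a test is easy to pass, weakened and healthy systems score alike. Membrane biochemists meet this with cold detergent, which leaves even loosely raft-associated proteins insoluble. Differences emerge at an intermediate temperature, where only the stronger association holds.

Your isoprenaline dose may be as forgiving as that cold extraction. If a fraction of the cell's PKA supports full lipolysis, you would report resistance while many substrates were losing phosphorylation.

Equal release would show only that release at this dose is preserved, since reserve must be established for each readout. In vascular smooth muscle, a cAMP antagonist that eliminates analog-evoked phosphorylation also removes part of the receptor-evoked signal, although maximal function persists, probably on a small saturated pool of kinase.

I suspect the same in adipocytes, but please measure it. Blot PKA substrates after isoprenaline and after 8-Br-cAMP, at doses matched for phosphorylation, and compare increases over basal with and without antagonist. Then collect full isoprenaline curves for glycerol, reporting both the maximum and any shift in the half-maximal dose.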